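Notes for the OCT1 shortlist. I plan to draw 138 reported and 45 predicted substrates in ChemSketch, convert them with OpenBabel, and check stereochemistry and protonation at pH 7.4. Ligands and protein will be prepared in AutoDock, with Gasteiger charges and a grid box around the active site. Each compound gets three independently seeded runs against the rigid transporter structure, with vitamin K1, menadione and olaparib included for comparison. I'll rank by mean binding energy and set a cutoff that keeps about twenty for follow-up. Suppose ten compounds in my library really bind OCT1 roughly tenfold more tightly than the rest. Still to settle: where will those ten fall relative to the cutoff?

If I imagine the shortlist missing most of the tight binders while every check looked fine, I end up at the step where score stands in for affinity. Agreement between seeds shows that the search is reproducible, but each run shares the same scoring errors. Three comparison compounds cannot validate a ranking of 183.

How large would those errors need to be? Tenfold tighter binding is worth about 1.4 kcal/mol, whereas AutoDock errors are roughly 2 to 3 kcal/mol. Scores also tend to reward large, lipophilic molecules, which can bury a good small cation. The difference I want is therefore smaller than the ordinary error, and averaging runs will not remove it.

The rigid structure probably makes this worse. OCT1 cycles through outward-facing, occluded and inward-facing states, and its broad pocket accommodates ligands through side-chain movement and water. One snapshot favours whatever fits that state. Since my library consists of reported or predicted substrates, I am also asking for fine discrimination among compounds that mostly fit already.

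Keeping twenty of 183 retains about 11%, so chance alone would capture about one of the ten. An advantage of around half the scoring scatter raises that, as a rough estimate, to two or three at best.

I expect the ten to be scattered through the ranking, with roughly seven to nine failing the cutoff. I would not discard compounds on that basis. I would first test the scores against measured affinities among the reported substrates and, unless they show useful enrichment, choose a chemically diverse set for OCT1 uptake-inhibition assays, confirming transport separately.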